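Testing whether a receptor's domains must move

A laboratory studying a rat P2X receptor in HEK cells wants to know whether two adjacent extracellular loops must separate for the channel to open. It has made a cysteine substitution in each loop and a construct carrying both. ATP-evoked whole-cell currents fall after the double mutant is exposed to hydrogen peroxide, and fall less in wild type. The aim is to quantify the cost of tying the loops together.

Current lost during oxidation has three possible sources: effects on the native protein or cell, the intended link, and modification of an engineered cysteine that never joins its partner. Wild type reveals only the first. The third can be large and resist DTT, possibly because the thiol becomes a sulfinic or sulfonic acid. Normalizing to wild type then exaggerates the link's effect.

The remedy is to include both single mutants and seek a treatment that spares them. Take all four constructs through these steps.

1. Give 10 mM DTT alone for two to five minutes. A response confined to the double mutant suggests existing bonds, which need reducing and washing before oxidation.
2. On fresh cells, starting with wild type, perfuse 1 µM copper sulfate for about 40 seconds. This can link a close pair without inhibiting the controls.
3. Wash, then give 10 mM DTT for one minute. Look for a change unique to the double mutant that persists until DTT arrives.
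4. On other cells, give 0.045% peroxide for three minutes, wash for one, and give DTT for two. Extra, irreversible loss in a single mutant marks a side reaction.
5. Use the reagent that perturbs the controls least. Peroxide is acceptable if both singles resemble wild type.

Define R as receptor-specific current after treatment divided by that before. Calculate R_expected = R_single1 × R_single2 / R_wildtype, and take 1 − R_double / R_expected as the inhibition from linking. This assumes independent effects, although the reactions compete for thiols, so confirm any large correction with the other reagent.

The copper conditions derive from one pair in mouse ENaC, and copper modulates some P2X receptors directly, so your own controls must establish its suitability. DTT also binds copper, so reversal cannot distinguish a disulfide from a metal bridge. Report a whole-cell change, since inhibition per receptor also depends on the fractions linked before and after treatment.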